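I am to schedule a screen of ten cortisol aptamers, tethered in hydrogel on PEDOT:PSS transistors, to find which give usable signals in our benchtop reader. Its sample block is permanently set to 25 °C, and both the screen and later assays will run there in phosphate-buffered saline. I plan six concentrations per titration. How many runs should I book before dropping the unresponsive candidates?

I will be rejecting candidates on an indirect readout, and those can hide activity that fails to trigger the reporting step. With a neutral target, that step is probably a shift in DNA shape. Some of my ten may well bind silently at 25 °C and respond when warmer or cooler.

Could that change my choice? It would if I were claiming that they cannot bind, or if another operating temperature were available. But I am asked only what works in this reader, and its temperature is fixed. A silent binder is as useless there as a nonbinder.

I will book triplicates for all ten and a nonbinding strand, making 33 titrations of about 90 minutes each, plus baseline time. All will run at 25 °C, and I will drop the flat ones as unresponsive in this reader.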